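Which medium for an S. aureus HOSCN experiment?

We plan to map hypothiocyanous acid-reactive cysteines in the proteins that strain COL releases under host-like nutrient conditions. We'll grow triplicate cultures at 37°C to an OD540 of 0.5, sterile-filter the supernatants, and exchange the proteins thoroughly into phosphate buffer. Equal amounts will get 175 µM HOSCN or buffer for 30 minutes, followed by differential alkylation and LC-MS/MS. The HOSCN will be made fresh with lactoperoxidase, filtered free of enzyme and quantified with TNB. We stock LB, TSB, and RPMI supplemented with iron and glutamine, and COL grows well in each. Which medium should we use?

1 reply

The medium can affect this experiment by changing which proteins are released, by consuming your oxidant, or by altering cysteines before you treat them. On the first count, RPMI fits your purpose best. Its free amino acids, glucose and salts are closer to tissue fluid than the digests in LB or TSB. The added iron will weaken the iron-starvation response seen in a host, but neither broth would restore that.

Scavenging would matter if you were dosing cultures or raw supernatant. You are exchanging thoroughly into phosphate, so small medium components should be gone before the HOSCN arrives. Yield doesn't decide it either. There will be relatively little extracellular protein at an OD540 of 0.5, but COL grows well in all three, and you can concentrate more RPMI supernatant without also collecting digest-derived polypeptides.

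The starting state of the cysteines deserves more thought. Differential alkylation works well on cytoplasmic proteins because the cell keeps their thiols reduced until treatment. Yours will have spent up to several hours outside the cell in warm, aerated medium. Standard RPMI contains about 0.2 mM cystine, which can cysteinylate exposed thiols, and iron can encourage further oxidation. Buffer exchange won't reverse either modification. A reactive cysteine could therefore arrive already blocked and look unresponsive to HOSCN. That is a risk of false negatives, although aerated broth wouldn't guarantee reduced thiols either. Reducing everything beforehand would open native disulfides and create targets that normally don't exist.

I'd use your supplemented RPMI, and I'm fairly confident in that choice. The one precaution is to calculate each site's percentage oxidation in the buffer controls you already have planned, alongside the change with treatment. Report sites that start out mostly oxidised as unassessable, since their failure to respond tells you nothing about how the free thiol would react.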